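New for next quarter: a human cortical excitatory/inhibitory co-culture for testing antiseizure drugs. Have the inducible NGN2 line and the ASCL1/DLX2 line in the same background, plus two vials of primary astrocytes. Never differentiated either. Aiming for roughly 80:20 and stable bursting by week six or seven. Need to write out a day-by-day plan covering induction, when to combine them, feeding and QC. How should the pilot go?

I'd induce separately and combine on day four, before the neurites become fragile. Two weeks ahead, expand and bank one astrocyte vial, and run kill curves for your selection markers.

NGN2 alone gives poor forebrain identity, so pattern that line from day minus six with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, in E6 for one day and then N2B27. Confirm PAX6 and FOXG1 before induction.

Seed on Matrigel at about 30,000 cells/cm² with ROCK inhibitor, NGN2 on day minus seven and ASCL1/DLX2 on day minus one, allowing extra inhibitory wells for losses. On day zero, wash and start 2 µg/mL doxycycline in DMEM/F12 with N2. Feed daily, selecting on days one to three.

On day four, dissociate with Accutase and spot 60,000 neurons plus 15,000 astrocytes per PEI/laminin-coated MEA well. Use Neurobasal/B27 without vitamin A, with GlutaMAX, doxycycline, 10 ng/mL each of BDNF and NT-3, and overnight ROCK inhibitor. Avoid Neurobasal Plus/B27 Plus until day 11, as it can posteriorise young NGN2 neurons. Compare 100:0, 80:20 and 70:30, with six wells each and sister coverslips.

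From day seven, half-feed three times weekly with supplemented BrainPhys, omitting vitamin A until day 11 as a precaution and adding laminin weekly. Use 1 to 2 µM Ara-C for 48 hours only if dividing cells appear. Stop doxycycline on day 14 and record weekly, always a day after feeding.

On days 21 and 42, stain for MAP2 and GABA to count the surviving ratio, and FOXG1 and TBR1 for identity. On days 42 to 49, look for consistent burst rates across three recordings, then test vehicle, 10 µM bicuculline and a reference antiseizure drug. Bicuculline should increase or lengthen bursts. If it doesn't, check KCC2 and allow two more weeks, since inhibition matures late. Repeat with an independent induction before screening.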